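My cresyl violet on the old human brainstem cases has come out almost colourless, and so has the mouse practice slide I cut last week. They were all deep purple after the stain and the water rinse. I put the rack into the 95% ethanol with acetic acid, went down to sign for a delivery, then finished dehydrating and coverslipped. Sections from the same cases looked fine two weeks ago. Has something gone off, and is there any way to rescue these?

It's very unlikely anything has gone off. The slides over-differentiated while you were downstairs, since acid alcohol can strip cresyl violet within minutes. The deep purple shows the stain worked, and the pale mouse slide rules out the age of the cases. The tissue is unharmed, so you can restain, trying the mouse slide first.

- Soak in xylene until the coverslips slide off unaided. Fresh mountant may take an hour, and hardened mountant a few days.
- Give two more 5 minute changes of xylene, since leftover mountant causes patchy staining, then rehydrate through 100%, 95% and 70% ethanol to water.
- Restain for your usual time and rinse briefly.
- Differentiate for 5 to 10 seconds at a time, rinsing in plain 95% ethanol and checking under the microscope. Stop when the Nissl substance is distinct but slightly too dark, as dehydration removes a little more.
- Move quickly through two changes of 100% ethanol, clear and coverslip.

Judge the human sections separately, as they may differentiate at a different rate. If the colour leaves too fast to control, omit the acid.

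If you're called away again, xylene is the safe place to leave dehydrated slides. Before differentiation, they can wait a few minutes in distilled water.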